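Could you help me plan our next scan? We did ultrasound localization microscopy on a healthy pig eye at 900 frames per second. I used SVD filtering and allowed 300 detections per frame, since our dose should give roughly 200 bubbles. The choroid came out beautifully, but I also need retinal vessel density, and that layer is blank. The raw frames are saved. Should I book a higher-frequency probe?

Hold off on booking. Even a generous detection limit can wipe out a faint layer, probably because brighter clutter and noise take its slots. Rerun your saved frames with only that limit removed, and compare retina with vitreous. If connected vessels stand out, your probe recorded them all along.

Don't take density from that rerun, which will contain false localizations. First register the frames, filter out tissue and subtract the standard deviation of vitreous intensity throughout. Then localize without the limit and measure from tracks lasting at least 10 consecutive frames.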